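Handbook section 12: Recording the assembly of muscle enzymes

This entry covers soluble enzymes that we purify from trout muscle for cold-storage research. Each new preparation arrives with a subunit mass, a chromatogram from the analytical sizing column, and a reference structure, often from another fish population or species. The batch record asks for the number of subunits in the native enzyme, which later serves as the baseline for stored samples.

A sizing chromatogram arises because smaller particles enter more of the resin's pores and emerge later, becoming diluted along the way. The resulting mass therefore depends on shape and dissociation. Six subunits can pass for four, even when four matches the reference.

1. Align the batch's sequence with the reference, marking cysteines, because one substitution can occasionally alter the assembly.
2. Run reducing and non-reducing SDS-PAGE, because disulfide-linked pairs can build larger particles. If pairs appear, compare native masses with and without DTT.
3. Measure mass directly, preferably by two methods, because each has limits. Native mass spectrometry needs volatile buffer, mass photometry misses species below 30–40 kDa, and multi-angle light scattering averages unresolved species.
4. Repeat at several concentrations and times after dilution, because one condition cannot reveal exchange. Changing proportions indicate equilibrium, whereas an unchanging mixture suggests covalent or kinetic trapping.
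5. Record every species with its concentration, buffer, redox state and sequence variant, so that later comparisons are valid. Mark column-only assignments as provisional.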